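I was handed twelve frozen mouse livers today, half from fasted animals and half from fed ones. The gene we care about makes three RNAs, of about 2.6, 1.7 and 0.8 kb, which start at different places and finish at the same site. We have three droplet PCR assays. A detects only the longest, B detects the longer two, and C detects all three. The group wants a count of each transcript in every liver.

A droplet can only tell me that regions belong together if they arrive on one molecule. My usual hexamers would scatter a long transcript across several cDNAs, which I would mistake for shorter RNAs. Pooled reverse primers would too. Above all, I need one continuous cDNA per transcript.

Breakage causes the same confusion, so I'll extract cold, pipette gently and aim for an integrity number above 9. I'll place a single gene-specific primer just downstream of C and copy about 500 ng of DNase-treated RNA in a tube with SuperScript IV. My longest span fits within the nearly 3 kb this approach supports.

Next I'll run a dilution series to get under 20% of droplets positive for anything. Each 20 µL gets 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. For two probes sharing a dye, I'll use 250 and 500 nM. Then I'll generate droplets, seal and cycle.

I'll read ABC as long, BC as middle and C alone as short. At this occupancy, copies per droplet are roughly −ln(1 − f), with f the fraction of all droplets showing that pattern. I'll divide by droplet volume and correct for dilution. If the ABC share drops on further dilution, I should suspect chance sharing.

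Can I trust the patterns? Reverse transcription can make whole RNA look broken whether it happens in tubes or droplets, and labs get different results for unexplained reasons. I'll test full-length DNA first, hoping for under about 6% partial patterns. Then I'll compare a synthetic RNA's Poisson-corrected intact fraction with electrophoresis. Finally, I'll knock down the long form by about 80% in cultured liver cells and check that the shorter counts hold.

My report must say that absolute conversion efficiency is unknown, that molecules without the priming site are invisible, and that sequence outside the span from A to the primer is unverified.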